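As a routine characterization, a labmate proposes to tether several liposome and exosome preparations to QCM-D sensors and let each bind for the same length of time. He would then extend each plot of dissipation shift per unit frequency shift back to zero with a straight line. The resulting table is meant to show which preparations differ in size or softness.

Equal binding times will give unequal amounts bound, and the table would partly reflect that. With tethered vesicles of these kinds, ΔD/|Δf| follows a curve, rising by around 40% per tenfold decrease in |Δf|. Each fitted intercept then depends on the window that the run happened to cover.

He should instead compare the ratios at a single |Δf>, well above noise and reached by every preparation. Both signals need zeroing just before binding. Overtone, normalization, buffer and tether must match, as must size when softness is the question.

If he also wants a whole-curve number, he should fit the lower and upper parts of the range separately for the log-log slope, the intercept, and a in ΔD = a|Δf|^β, initially fixing β at 0.85. He should then repeat this with the baseline shifted by its observed drift. A stable intercept with a slope approaching 1 at low signal can stay. With a shared slope below 1 and a stable a, he should try a first, quoting its exponent, units and range.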